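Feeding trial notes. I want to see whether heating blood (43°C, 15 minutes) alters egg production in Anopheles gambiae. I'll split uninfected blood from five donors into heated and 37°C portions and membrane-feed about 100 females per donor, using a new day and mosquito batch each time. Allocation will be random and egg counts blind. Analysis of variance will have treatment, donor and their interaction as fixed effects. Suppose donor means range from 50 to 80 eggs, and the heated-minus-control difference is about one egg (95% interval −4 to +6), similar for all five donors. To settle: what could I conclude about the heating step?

Egg number responds mainly to how much blood protein a female ingests and digests, together with her size and condition. If heating did nothing, means would still vary between donors, days and batches, while the paired differences would scatter around zero. That is the pattern described.

A real effect could be hidden if heated blood were less nutritious but females took more of it, for example because it was still warm. Cancellation would require similar, opposing effects across all five donors. Small portions quickly reach feeder temperature, and 43°C for 15 minutes is too mild to cause much protein denaturation or haemolysis, so this is unlikely.

Treating donor as fixed makes the interval apply to these five donors and could understate uncertainty for donors generally. That would matter if the heating effect varied appreciably among them, but it is similar in all five. The spread from 50 to 80 eggs cancels from the within-donor comparison. A random-donor analysis would give essentially the same estimate, and even allowing for only four degrees of freedom at the same standard error would widen the interval to roughly −6 to +8, leaving the reading intact.

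The supported conclusion is that heating had no detectable effect on egg production under these conditions. Against a mean of roughly 65 eggs, the reported interval makes a loss beyond about 6% or a gain beyond about 9% unlikely, so the step is acceptable if changes that small are tolerable. The differences between donor means cannot be attributed to the blood itself, because day and mosquito batch changed with donor.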